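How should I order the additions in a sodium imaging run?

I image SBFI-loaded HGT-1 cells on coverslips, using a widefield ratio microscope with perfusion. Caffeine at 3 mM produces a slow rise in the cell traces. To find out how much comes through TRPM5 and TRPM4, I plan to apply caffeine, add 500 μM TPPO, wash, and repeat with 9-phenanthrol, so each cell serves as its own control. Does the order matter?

Knock down TRPM5 and TRPM4 on separate coverslips, and make the comparison with control coverslips your main test. No order of additions will fix the drug protocol.

In these cells, 500 μM TPPO drives the SBFI signal up about as strongly as 3 mM caffeine. With both present, expect around twice the rise, although caffeine loses most of its effect when TRPM5 is silenced. Following one cell over time does not separate those actions. Meanwhile, 9-phenanthrol overlaps the dye's spectrum and lingers after washing, which compromises later frames. Nicotine would bring a different problem by lowering resting sodium.

1. Set up mock and non-targeting coverslips alongside the two knockdowns. Run qPCR on sister cultures, where roughly halving the transcript can be adequate.
2. Assign coverslips from every group to either vehicle or caffeine, with identical perfusion and exposure settings.
3. Collect 340 and 380 nm image pairs, with emission near 500 nm, every five minutes for 30 minutes. Subtract background before taking ratios.
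4. Average the cells on each coverslip. The change is just a few percent, so aim for six coverslips per condition in each of at least four independent experiments. Neighboring cells are not independent replicates.
5. Express each group's final response as R(caffeine)/R(vehicle) − 1. The fraction lost is 1 − response(knockdown)/response(control), and a consistent loss supports a role for that channel.
6. Check that sodium-free perfusate abolishes the rise and that histamine does not mimic it. Elemental mass spectrometry offers independent confirmation. Do not report ratio percentages as concentration changes or use them to predict acid secretion.

TPPO's behavior is known only at this high dose in this line, so you can try perfusing lower concentrations alone. If one leaves the trace flat, run vehicle, caffeine, TPPO and the mixture on separate coverslips. Then compare mixture minus TPPO against caffeine minus vehicle. Otherwise, leave the drug out, because subtracting its signal may not expose any block.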